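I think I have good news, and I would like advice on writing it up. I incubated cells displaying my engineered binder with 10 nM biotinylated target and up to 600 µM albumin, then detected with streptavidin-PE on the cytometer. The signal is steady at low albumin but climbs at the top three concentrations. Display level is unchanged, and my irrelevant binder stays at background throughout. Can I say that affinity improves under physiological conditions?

Curves like yours can arise when concentrated albumin boosts the assay signal from cells that bind target, whichever binder they carry. Cells that capture nothing stay at background, so your clean negative cannot distinguish this from better affinity. Crowding and reduced target loss to plastic are possible explanations, but neither has been tested, and the effect itself rests on limited evidence. Check it in your system as follows.

First, choose an unrelated protein that recognizes your target and does not bind albumin. Display it in the same host, making sure that the tag has no albumin affinity either.

Next, run both clones and your negatives side by side through the full albumin series at 10 nM target.

Then subtract background, divide by display level, and express each binder's values relative to its own albumin-free sample. If both curves climb together, write that target binding is retained in 600 µM albumin.

Even if yours climbs further, an affinity claim needs independent kinetics, or target titrations with and without albumin, each fitted with its own plateau.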